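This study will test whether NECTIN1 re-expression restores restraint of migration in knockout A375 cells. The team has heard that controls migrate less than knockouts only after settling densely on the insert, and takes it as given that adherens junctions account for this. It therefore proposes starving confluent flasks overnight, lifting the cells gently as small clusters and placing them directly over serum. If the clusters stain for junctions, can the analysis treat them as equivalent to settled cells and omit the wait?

The primary comparison will retain 12 hours of dense settling on the insert itself. That procedure is known to reveal the NECTIN1 difference. Junctions are its probable explanation, but the wait also allows recovery, attachment and matrix deposition, so staining in clusters cannot establish equivalence. Without the settled reference, equal counts could reflect a failed shortcut and say nothing about rescue.

1. Control, knockout and re-expressing cells will be seeded at 40,000 per 6.5 mm insert with 8 µm pores. They will settle without serum, and without IGF1 or insulin, which suppress junction formation in A375.
2. A pilot will add two arms that meet the gradient immediately, one using clusters and one using dissociated cells. Cell input and total starvation will match the settled arm. Cluster input will be measured by dissociating and counting an aliquot.
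3. When the gradient starts, spare inserts or aliquots will be checked for viability and junctions. Spare settled inserts will also give the number of cells that have already crossed.
4. All inserts will spend 6 hours over medium with serum before the undersides are counted blind.
5. Net migration will equal the final count minus the count at transfer for the same genotype and arm. Absolute counts will be reported, since a ratio could conceal poor passage of clusters through the pores.
6. Rescue will be assessed in the settled arm. It will be supported if knockouts migrate more than controls and re-expression brings migration back towards the control level across independent cultures. A run whose controls lack junctions will not count as a test of restraint by junctions.

Clusters will be considered for later work only if they repeatedly reproduce both the low control migration and the genotype gap of the settled arm. The present study will base its conclusion on the settled inserts.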